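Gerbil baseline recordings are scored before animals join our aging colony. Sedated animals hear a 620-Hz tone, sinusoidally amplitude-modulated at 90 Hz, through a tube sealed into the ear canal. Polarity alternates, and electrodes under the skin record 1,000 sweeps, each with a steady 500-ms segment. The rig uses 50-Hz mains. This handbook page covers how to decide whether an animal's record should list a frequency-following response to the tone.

1. Write down 530, 620 and 710 Hz before viewing the data. These are the carrier and its sidebands, 620 ± 90 Hz, and phase locking to any of them counts. This choice matters most, because a healthy listener's response can be measurable at a sideband alone, which a test at 620 Hz would miss.

2. Strike out any target on a mains harmonic, since hum can imitate a response. All three survive on this rig. Score 90 Hz separately because it reflects the envelope.

3. Average the sweeps for each polarity in the time domain, then subtract one average from the other. Summing would cancel all three targets.

4. Transform the 500-ms segment without padding. Each target completes whole cycles and therefore occupies a single bin.

5. Divide each target's power by the mean power of 20 neighboring bins. Skip mains harmonics and other response frequencies, which would inflate the noise estimate. Where noise is locally flat, the ratio follows F(2, 40) in the absence of a response.

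6. Mark the response present if any ratio exceeds 4.54. This corresponds to 0.05/3 and compensates for having three chances to pass. Use it for every animal.

7. Run the complete rule on sets of 1,000 silent epochs to estimate false positives. Also record with the tube clamped, because leakage from the transducer contains the sidebands as well as the carrier.

8. Enter the frequencies that passed so that later sessions can be compared. If none did, inspect the noise level and sweep count and enter "not detected." That result alone does not show hearing loss.

The evidence for sideband-only responses is limited and comes from human listeners, so assume no particular rate in gerbils. Record such animals again to see whether the pattern holds or noise simply hid the carrier.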